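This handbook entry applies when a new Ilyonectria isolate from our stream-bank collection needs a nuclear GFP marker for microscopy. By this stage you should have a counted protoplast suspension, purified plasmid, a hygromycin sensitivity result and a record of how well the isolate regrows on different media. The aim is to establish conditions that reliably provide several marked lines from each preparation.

1. Make STC with 200 g/L mannitol, 50 mM CaCl₂ and 50 mM Tris-HCl (pH 8.0), because sorbitol and sucrose can almost abolish transformation in this genus.
2. Dissolve it warm, since it is almost saturated.
3. Use it to make 40% PEG4000, as much weaker or stronger PEG may fail.
4. Check all three sugars at 20%, 40% and 60% PEG in triplicate, because few isolates have been examined.
5. Adopt the condition giving the most transformants on identical plates. Regrowth records can point to the wrong sugar.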